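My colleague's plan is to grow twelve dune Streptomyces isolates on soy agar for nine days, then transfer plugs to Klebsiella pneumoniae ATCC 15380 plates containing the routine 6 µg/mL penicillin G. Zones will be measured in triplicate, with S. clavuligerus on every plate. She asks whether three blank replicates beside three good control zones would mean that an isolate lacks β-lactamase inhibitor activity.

They would not, because all three replicates share a dose that can miss activity. Streptomyces pratensis from soy agar clears this indicator mainly at 60 µg/mL, while the control's clavulanic acid needs only 6.

I recommend distributing each culture's plugs across 0, 6 and 60 µg/mL plates. Require a uniform lawn at 60 and no clearing by uninoculated plugs. Treat clearing at 60 alone as a lead and clearing at 0 as antibacterial activity. Report isolates that are blank throughout as "not detected after nine days on soy agar."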